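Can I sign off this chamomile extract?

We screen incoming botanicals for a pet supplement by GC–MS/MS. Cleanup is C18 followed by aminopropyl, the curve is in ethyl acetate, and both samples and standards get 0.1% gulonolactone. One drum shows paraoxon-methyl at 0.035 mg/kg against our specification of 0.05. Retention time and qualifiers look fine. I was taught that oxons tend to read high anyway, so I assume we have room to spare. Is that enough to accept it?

Hold the drum. Against solvent standards, paraoxon-methyl and fenchlorphos oxon can lose about half their response in herbal extracts while identity checks still pass. Gulonolactone combined with matrix may be responsible, even though it helps compounds such as deltamethrin. Your 0.035 could therefore be around 0.07. The evidence is narrow and may not carry over to chamomile, so treat that doubling as a warning and test it.

1. Prepare solvent standards (A), extracts spiked after cleanup (B) and samples spiked before extraction (C) at equivalent levels bracketing 0.05 mg/kg.
2. Run each in triplicate, with and without gulonolactone, and subtract unspiked responses.
3. Calculate the matrix effect as B/A − 1, preparation recovery as C/B and apparent recovery as C/A. Low B/A points to calibration or protectant, whereas low C/B points to preparation.
4. Require C/A of 70–120% and an RSD no greater than 20%.

If the signal is suppressed, requantify using protectant-free injection, matrix-matched standards or standard addition, and verify with a fresh spike at your specification. Changing the protectant means revalidating every analyte.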